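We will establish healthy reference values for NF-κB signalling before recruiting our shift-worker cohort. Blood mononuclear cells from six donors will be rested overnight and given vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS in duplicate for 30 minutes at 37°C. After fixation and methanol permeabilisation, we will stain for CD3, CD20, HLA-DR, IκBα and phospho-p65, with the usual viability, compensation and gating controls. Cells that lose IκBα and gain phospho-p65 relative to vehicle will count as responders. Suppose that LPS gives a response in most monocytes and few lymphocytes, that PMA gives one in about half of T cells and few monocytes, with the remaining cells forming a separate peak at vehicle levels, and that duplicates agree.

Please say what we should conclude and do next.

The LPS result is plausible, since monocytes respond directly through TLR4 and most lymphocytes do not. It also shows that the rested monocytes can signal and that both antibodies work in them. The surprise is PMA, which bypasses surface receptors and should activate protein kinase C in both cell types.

Before explaining either result biologically, I would ask which of them departs from a properly working assay. First principles cannot decide that, because both lineages have the drug's target. Experimental findings in these cells supply the answer, although from a small base of donors. Monocytes usually show little NF-κB response to PMA at 30 minutes, whereas virtually the whole T cell population responds, with no need for ionomycin.

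The LPS and monocyte findings are therefore acceptable, but a separate peak holding half the T cells suggests a fault. Partly degraded PMA, poor warming or uneven fixation are all candidates, and these data do not identify which. Duplicates would agree because they share the same reagents and handling.

Hold back the reference values and rerun vehicle, LPS and 50 nM PMA in two donors, testing newly prepared stock beside the old. Verify that the suspensions reach 37°C, and stop them with fresh, well-mixed fixative. A single shifted T cell peak is the sign that you can repeat the six donors.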